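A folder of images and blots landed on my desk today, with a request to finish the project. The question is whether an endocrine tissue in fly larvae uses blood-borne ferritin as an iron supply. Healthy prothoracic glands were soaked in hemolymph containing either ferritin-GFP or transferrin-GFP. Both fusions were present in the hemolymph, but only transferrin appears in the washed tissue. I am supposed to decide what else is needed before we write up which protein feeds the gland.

Pictures like these arise when tagged protein accumulates in cells, and the iron it brings contributes nothing to the GFP signal. Dividing tags per carrier by iron atoms per carrier gives about one for transferrin. For a mixed ferritin cage holding up to 4,500 atoms, it gives something near one thousandth. Equal iron deliveries could therefore look bright and blank. Alternatively, surface GFP may keep ferritin off its receptor. Both ideas are unproven, and antibody amplification would help only with the first.

So the folder leaves ferritin undecided. What is missing is a recipient that is short of iron, moves vesicles properly, and shows me when it recovers. Gland-specific AGBE knockdown provides one. Its heme precursors fluoresce red under ultraviolet light, its Alas transcript is high, and both decline when iron becomes available.

First I need hemolymph from untagged larvae fed either extra iron or a chelator. I add it to brain-ring gland complexes in Schneider's medium for 24–48 hours, adjusting the time from my controls and finishing well before morphology changes around day four. Then I image the red signal and run quantitative PCR, comparing against medium alone. Fat body co-culture shows what a real rescue looks like.

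Next I eliminate the rivals. Ferric ammonium citrate tests free iron. Transferrin-1 knockdown donors test transferrin, provided their fat bodies have lost the ability to rescue. I can point to ferritin if recovery depends on dietary iron, survives that knockdown, and cannot be copied by the salt. Evi5-deficient glands, with faulty trafficking, should stay starved in culture.

Finally, I inject starved second instars with buffer, free iron, or horse spleen ferritin in loaded, iron-free, and heat-denatured loaded forms. Development should improve most with intact loaded cages.

The write-up must still allow for other carriers and for injections acting elsewhere, and it cannot claim endocytosis or uptake in healthy glands.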